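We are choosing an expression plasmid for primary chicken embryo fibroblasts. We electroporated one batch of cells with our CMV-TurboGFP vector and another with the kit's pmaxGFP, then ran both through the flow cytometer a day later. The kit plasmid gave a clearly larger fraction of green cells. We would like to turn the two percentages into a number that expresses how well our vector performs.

A cell scores positive when its reporter signal lifts it above a gate set on autofluorescence. Dimmer reporters therefore yield fewer positives at equal delivery. Even close relatives differ: substituting nonaggregating TurboGFP for pmaxGFP's reporter lowers both brightness and percentage.

Call your vector's score A and the kit's C. Both vector and reporter differ between them, so introduce B, the kit backbone carrying your exact insert and translation start context. Then A/C = (A/B) × (B/C), the vector effect times the reporter effect. Build B, transfect equimolar amounts of all three in parallel, and report A/B.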